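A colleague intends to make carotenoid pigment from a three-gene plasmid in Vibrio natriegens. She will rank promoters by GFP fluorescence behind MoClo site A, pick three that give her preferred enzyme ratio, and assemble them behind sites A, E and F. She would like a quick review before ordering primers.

The ratio may not survive assembly. A different four-base junction upstream can change promoter output more than tenfold on E. coli plasmids. For this host and these genes, both that behavior and its remedy need checking. Compare each reporter in its original and intended surroundings, including the upstream gene, using one backbone, triplicates and a blank. Keep the layout if the shifts are tolerable. Otherwise, give every promoter a random 36-base spacer after its junction, screen roughly 200 clones each for the desired fluorescence, and retest and sequence the matches. Either way, measure the completed pathway.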